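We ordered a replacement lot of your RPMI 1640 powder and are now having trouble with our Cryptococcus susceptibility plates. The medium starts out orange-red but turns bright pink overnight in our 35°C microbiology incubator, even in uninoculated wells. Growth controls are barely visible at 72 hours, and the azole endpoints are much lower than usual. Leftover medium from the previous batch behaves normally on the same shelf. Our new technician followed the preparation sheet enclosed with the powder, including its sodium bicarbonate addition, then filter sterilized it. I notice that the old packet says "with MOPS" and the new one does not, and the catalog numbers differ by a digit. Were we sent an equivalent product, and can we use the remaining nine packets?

It appears not to be equivalent. Your old medium was buffered with MOPS, whereas this one relies on bicarbonate, which needs about 5% CO2. In air it turns alkaline, explaining the pink color and poor Cryptococcus growth. Discard that batch and repeat the affected MICs. Don't switch to a CO2 incubator to hold the pH, because standard testing requires air and CO2 itself can lower triazole MICs for C. neoformans.

The nine packets should be usable if the label confirms glutamine, no bicarbonate in the powder, and the same glucose content as before:

- Omit the bicarbonate and add 34.53 g of MOPS per liter (0.165 M).
- Adjust to pH 7.0 at 25°C with NaOH, make up to volume and filter sterilize.
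- Check that an uninoculated plate holds its color overnight and that QC strains read in range.

If you would prefer an exchange, send us both catalog numbers and your order number so we can check what was supplied.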